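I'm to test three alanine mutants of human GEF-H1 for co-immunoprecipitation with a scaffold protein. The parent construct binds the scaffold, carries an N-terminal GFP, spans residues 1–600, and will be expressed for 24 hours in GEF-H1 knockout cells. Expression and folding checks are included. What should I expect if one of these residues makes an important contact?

I'll be inferring a residue's job from what fails when it is replaced, and one replacement can upset several things at once. In full-length GEF-H1, S399A loses IKKε because it increases inhibitory phosphorylation far away at S886. A dispensable serine thus looks like a contact, and full-length mutants need testing with that site both intact and unphosphorylatable.

That route needs S886 to be there, though. My construct stops at 600, and the cells supply no full-length copy. There is no S886 to blot for or to mutate, so the single mutants will do.

An important contact should show up as less scaffold per unit of precipitated bait, with normal expression and folding. I'll run the three mutants beside the parent fragment and report such a loss as consistent with a contact.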